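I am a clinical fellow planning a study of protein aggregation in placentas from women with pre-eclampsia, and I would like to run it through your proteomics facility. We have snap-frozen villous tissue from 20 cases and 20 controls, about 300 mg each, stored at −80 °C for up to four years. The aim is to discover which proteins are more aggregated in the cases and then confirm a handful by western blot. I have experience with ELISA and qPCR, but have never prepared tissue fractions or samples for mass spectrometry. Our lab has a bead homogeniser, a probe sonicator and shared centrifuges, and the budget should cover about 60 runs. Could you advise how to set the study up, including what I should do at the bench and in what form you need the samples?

I'd compare detergent-insoluble fractions by label-free DIA mass spectrometry. Allow 40 runs for individual pellets, four for a pilot, six for pooled quality controls and ten for total lysates (five pools per group), to help distinguish aggregation from increased abundance. Your storage is fine. Match for gestational age and delivery mode where possible, and mix cases and controls in every batch.

Cut 50 mg while frozen and rinse in cold PBS to remove blood. Bead homogenise in 1 ml of 50 mM Tris pH 7.5 and 150 mM NaCl with protease inhibitors. Add sarkosyl to 1%, sonicate briefly, mix cold for 30 minutes and save 10% as total lysate. Clear at 2,000 g for five minutes, then spin equal protein amounts at 100,000 g for an hour at 4 °C. Wash and respin once. Without an ultracentrifuge, 20,000 g recovers the larger aggregates.

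Dissolve pellets in 100 µl of 5% SDS with 50 mM TEAB and measure protein by BCA. Send us about 20 µg each on dry ice with a coded sample list, starting with two cases and two controls so we can check yield, residual actin and fibrin contamination.

We'd select hits at a 5% false discovery rate. Confirm them on fresh extracts, blotting pellet and total lysate with total protein staining for normalisation. If actin persists in the pellets, changes in its binding partners may reflect normal binding, and a decrease could hide increased aggregation. Confirm those hits with harsher washes that remove actin but retain a known aggregate.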